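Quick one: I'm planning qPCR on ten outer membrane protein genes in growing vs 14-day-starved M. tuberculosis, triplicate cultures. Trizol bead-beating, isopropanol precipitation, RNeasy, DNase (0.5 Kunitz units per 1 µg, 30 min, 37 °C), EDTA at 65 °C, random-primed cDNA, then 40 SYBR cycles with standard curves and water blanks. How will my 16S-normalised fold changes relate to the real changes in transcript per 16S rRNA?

The main thing to weigh is genomic DNA. Your primers can't distinguish it from cDNA, and water blanks won't reveal it. It would contribute almost nothing to the enormous 16S signal, but could put a floor under scarce messages, particularly in starved cells, making repression look weaker than it is.

How much would it take? Roughly, DNA would need to supply a tenth of a target's signal to be noticeable, and half to cause a twofold error. You have three successive barriers: acid phenol partitioning in Trizol, the RNeasy column and a DNase digest in solution at a reasonable dose. If each extraction step removes about 90% and the digest destroys about 99% of the remaining templates, you are left with around one genome copy per ten thousand cells. These are rough figures, but even a message present at one copy per hundred cells would stay well above that after imperfect reverse transcription. Carryover is therefore unlikely to matter except for a nearly silent gene. A no-RT well for each RNA and target is a cheap confirmation, and a gap of five cycles means only about 3% comes from DNA.

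Starvation also lowers ribosome content, so 16S is not constant per cell. That would matter if you were claiming copies per cell, but you are asking about transcript per 16S, which is what you measure. Random priming covers both RNAs, gene-specific reverse transcription efficiencies largely cancel between conditions, and your standard curves account for amplification efficiency.

Your fold changes should therefore track the real changes in transcript per 16S rRNA, in both direction and approximate size, without a substantial systematic bias. Go ahead as planned, diluting the cDNA enough to keep 16S within its standard curve, and report any target that falls below its curve as a limit.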